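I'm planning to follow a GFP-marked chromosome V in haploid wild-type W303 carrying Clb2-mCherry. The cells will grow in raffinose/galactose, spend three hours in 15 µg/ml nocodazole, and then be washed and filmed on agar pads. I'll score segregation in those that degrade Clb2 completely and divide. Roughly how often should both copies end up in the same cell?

More often than you might think. You are selecting cells for having passed a control point, but passing needn't mean meeting its requirement. When each remaining fault contributes to a stop signal, the signal is feeblest just before the last fault is fixed, and noise may then overcome it.

This is probably what happens as kinetochores reattach, so washout may even encourage escape. If you assumed that your dividing cells were fully attached, you would predict almost no errors, and might blame those you saw on the strain.

In fact, under this protocol, over half of the cells that destroy all their Clb2 start while Mad2 is still on kinetochores. Neither Clb2 loss nor division shows that the checkpoint was satisfied. Expect your chromosome to missegregate in roughly 7 or 8% of divisions, and measure that frequency, p, yourself. If all 16 chromosomes behave alike and independently, 1 − (1 − p)^16 gives the fraction with any error, which would be around 70%. That supports slippage without identifying the cells that slipped. To count those, film a matched Mad2-GFP, Clb2-mCherry strain from G1, and score whether Mad2 is still localized as Clb2 starts to fall.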